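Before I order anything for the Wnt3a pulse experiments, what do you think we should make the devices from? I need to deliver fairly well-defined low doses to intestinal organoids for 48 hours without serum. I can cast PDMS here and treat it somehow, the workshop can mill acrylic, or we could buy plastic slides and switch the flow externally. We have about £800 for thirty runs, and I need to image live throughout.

I'd buy plastic channel slides with coverslip bottoms, such as ibidi's, and switch the flow externally. Wnt3a is lipidated and readily lost to surfaces without serum, and PDMS adds a coating that must stay reliable for 48 hours. Slides image well and should cost roughly £10 to £20 each, leaving something for tubing and a valve, provided the Wnt3a is budgeted separately. Choose channels 0.6 to 0.8 mm deep, leaving a flow path over the gel.

Plastic binds Wnt3a too, so include 0.1% BSA, recombinant if necessary, and block the fluid path with 1% for an hour. Use low-binding reservoirs and short tubing, with the valve close to the inlet. Purified Wnt3a loses activity within hours in warm serum-free medium, so keep it chilled and warm it just upstream, ahead of a bubble trap. Afamin-bound Wnt3a is considerably more stable if you can afford it.

Milled acrylic with a coverslip floor is better if you need deeper wells or custom geometry. I'd choose PDMS only if you need valves on the chip. In that case, coat it in a fume hood with 0.5 wt% phosphorylcholine (MPC) polymer, such as Lipidure-CM5206, in 1:9 (v/v) ethanol/chloroform. Applied from ethanol alone it may barely reduce protein binding, probably because the PDMS must swell to anchor it. Dry thoroughly to protect the organoids, and keep chloroform off acrylic and plastic slides.

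Order a few slides first. Time the arrival of fluorescent 40 kDa dextran at the organoids, since the gel will blur short pulses, and compare reservoir and outlet medium in a Wnt reporter assay to check the delivered dose.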